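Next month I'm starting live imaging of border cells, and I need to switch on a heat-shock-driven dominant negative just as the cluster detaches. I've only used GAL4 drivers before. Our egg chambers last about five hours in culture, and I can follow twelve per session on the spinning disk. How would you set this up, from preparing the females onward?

I'd heat shock dissected chambers shortly before detachment, since protein usually needs 30 to 60 minutes to accumulate.

- Include a GAL4-independent marker such as slbo-Lifeact-GFP. Raise flies at 18 to 22 °C to limit leakiness, then yeast young females with males for one to two days.
- Dissect in Schneider's medium with 15% FBS and 0.2 mg/ml insulin, at about pH 6.95. Remove the muscle sheath and pick undamaged early stage 9 chambers with rounded, attached clusters.
- Transfer them to prewarmed medium in a thin-walled tube at 37 °C for 20 minutes, then mount in fresh medium on a gas-permeable dish.
- Image six experimental chambers and six shocked, marker-only controls at 25 °C, every three to five minutes for four hours.

First, compare 10, 20 and 30 minute shocks, staining for the protein at 30, 60 and 120 minutes if you can. Choose the shortest effective shock that leaves controls migrating, and check unshocked transgenic chambers too. Detachment varies, so record its timing relative to the shock for each cluster.

If chambers tolerate heating poorly, shock females for 30 to 45 minutes and dissect immediately. Heat also induces expression in nurse cells, so confirm autonomy with slbo-GAL4 and GAL80ts if a UAS version exists, allowing several hours for induction.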